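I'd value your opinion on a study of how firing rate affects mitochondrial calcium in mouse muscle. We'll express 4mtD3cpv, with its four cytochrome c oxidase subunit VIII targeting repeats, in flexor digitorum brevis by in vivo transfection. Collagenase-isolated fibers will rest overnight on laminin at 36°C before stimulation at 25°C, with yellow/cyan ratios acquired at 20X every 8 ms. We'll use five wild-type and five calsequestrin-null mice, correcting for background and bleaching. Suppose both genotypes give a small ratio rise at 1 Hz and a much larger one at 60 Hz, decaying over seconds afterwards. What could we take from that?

My first question is where the sensor sits, because any left in the cytosol or near release sites would also respond more at 60 Hz than at 1 Hz. To explain the result, though, that fraction would have to supply most of the signal. The four targeting repeats are there to make matrix import efficient, so I would expect a minor contribution. The time course helps too. Cytosolic calcium in these fast fibers largely falls within tens to hundreds of milliseconds, whereas decay over seconds fits mitochondrial efflux. The sensor's own kinetics and a small cytosolic tail blur that distinction, but neither readily explains a large signal lasting seconds. A confocal image showing the mitochondrial doublets flanking the Z-lines would be sufficient reassurance.

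Next I think about contraction, which is much stronger at 60 Hz. Taking a ratio cancels most movement effects, and the remainder should end with relaxation, well before this signal does. I would trust the post-train elevation more than individual points during the tetanus, especially if yellow and cyan change in opposite directions.

Finally, could the sensor hide a genotype difference? D3cpv has submicromolar affinity and can approach saturation during a tetanus, compressing the difference between two large responses. That matters for claiming equal uptake, which would need a maximum-ratio calibration, but it could not create the frequency dependence.

I would take this as good evidence that mitochondrial free calcium rises with firing rate, accumulating when closely spaced releases outpace efflux and clearing slowly afterwards. Calsequestrin is not required for that qualitative behavior, which makes sense because null fibers still release calcium, although their stores deplete faster. It would not show that the genotypes load equally, or that uptake per action potential is greater at 60 Hz. For those questions, I would compare calibrated amplitudes and use trains with matched pulse numbers.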